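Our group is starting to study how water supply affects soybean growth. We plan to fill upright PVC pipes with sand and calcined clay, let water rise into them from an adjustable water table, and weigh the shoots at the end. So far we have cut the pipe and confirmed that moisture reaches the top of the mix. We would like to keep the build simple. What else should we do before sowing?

Two precautions matter most, and your moisture check covers neither.

Put a polyethylene sleeve inside every rooting pipe. People often skip this when they have no roots to extract, but soybean in unlined pipes can stay small and root near the surface, which spoils even the well-watered reference. Leave each sleeve open below so that the mix touches the mesh over the wicking bed, and tap the mix down as you fill. Treat border pipes identically so that their plants shade their neighbors properly.

Next, take a few plants all the way to maturity in sleeved pipes containing your exact clay product, at 40% clay to 60% granitic sand by volume. Some clays move water well while leaving plants with dead leaf spots or killing them early. Choose another product if you see either sign.

The sleeve advice rests on a single soybean system, and the size and cause of the effect are unsettled. If you want the simpler build, first grow replicates with and without sleeves and check that shoot mass and rooting depth agree.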